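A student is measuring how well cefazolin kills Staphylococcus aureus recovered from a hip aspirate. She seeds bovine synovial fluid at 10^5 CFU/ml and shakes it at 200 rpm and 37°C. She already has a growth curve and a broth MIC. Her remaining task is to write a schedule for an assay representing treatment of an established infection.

Dosing at any convenient hour is customary, but it leaves aggregate size uncontrolled. Cells in this fluid gather into clusters that enlarge, reaching 5–30 µm in roughly 6 hours and becoming visible by roughly 9. Dosing time therefore selects the size the drug meets. Since both sizes occur in joints, and size may alter killing, she should choose a size and add cefazolin when the culture reaches it. Laboratories disagree on the timing, so she must confirm hers by microscopy in a trial run. Any general claim about cefazolin requires testing both sizes.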